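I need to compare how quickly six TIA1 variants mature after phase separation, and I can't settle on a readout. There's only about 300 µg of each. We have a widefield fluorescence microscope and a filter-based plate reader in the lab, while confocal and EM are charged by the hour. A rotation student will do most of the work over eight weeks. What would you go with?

I'd use bulk ThT in the plate reader and compare half-times. It takes little protein, is easy to learn and runs unattended. TIA1 droplets can stay round and look equally ThT-bright while the sample forms amyloid, so images can miss conversion.

Set up triplicate 20 µL wells with 10 µM ThT in a sealed, passivated, glass-bottom 384-well plate. With filters near 440 and 485 nm, read every 15 minutes at constant temperature until the plateau, allowing about three days. Subtract a blank containing dye and any nucleic acid, then find when the signal is halfway from its starting value to the plateau.

At 10 µM full-length TIA1, each well takes about 9 µg, so three runs use roughly 80 µg per variant. Have the student spend two weeks settling conditions and timing on wild type, ideally from a spare prep, then run all six together with the names coded. Use freshly spun, single-use aliquots at a concentration where every variant forms droplets on the widefield.

To detect hardening whether or not amyloid forms, image separate wells at 0, 2, 6, 24 and 48 hours, add 1,6-hexanediol to 5 to 10%, and image the same fields ten minutes later. Confirm first that this clears fresh droplets, and use dilution if it doesn't. A Fiji macro can calculate the surviving area fraction, giving you a time to 50% resistance. Three runs take another 130 µg.

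Book one EM session to confirm fibrils, comparing fresh and aged samples of wild type and the two most different variants. FRAP is better for subtle early changes in mobility, but I'd save it for those same three.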